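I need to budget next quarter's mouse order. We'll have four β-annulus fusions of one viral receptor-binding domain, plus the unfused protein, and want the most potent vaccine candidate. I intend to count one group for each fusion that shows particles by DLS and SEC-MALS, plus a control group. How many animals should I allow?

Allow about 30, with six per fusion and six controls. Counting only particle formers could exclude your best candidate: with one such domain, the β-annulus fusion sizes mostly as monomer yet raises substantially stronger mouse responses.

Including everything costs animals and isn't proven superior to other screens, but sizing cannot tell you which of yours work. Give each pure, soluble, folded fusion a group, using affinity-purified protein with no monomer cut. Compare titers and neutralization against identically prepared and dosed unfused protein, and reserve twelve more mice to confirm a winner with a fresh batch.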